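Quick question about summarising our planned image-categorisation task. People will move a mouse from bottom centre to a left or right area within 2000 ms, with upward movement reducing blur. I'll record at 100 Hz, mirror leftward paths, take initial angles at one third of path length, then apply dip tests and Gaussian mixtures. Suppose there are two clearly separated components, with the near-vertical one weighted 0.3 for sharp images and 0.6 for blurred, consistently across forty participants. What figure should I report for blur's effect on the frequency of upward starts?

Let's check what turns a mixture weight into a frequency. Gaussian mixtures assume values on a line, grouped into reasonably compact clusters. Angles wrap around, but our mirrored headings should occupy a limited arc, so that is harmless provided the wrap point lies away from the data. Skew can also make a fit invent a component, and pooling can disguise different kinds of people as different kinds of trial. Clear separation and consistency across forty participants make both explanations unlikely.

Could the split depend on measuring at one third of path length? Very early angles would be noisy, and late ones would mostly point towards the targets, so the exact weights belong to our definition. However, choosing a point along smoothly varying paths would not ordinarily create two well-separated groups. Blurred paths may be longer, placing the measurement farther along, but that would tend to miss brief upward starts and understate the increase. Repeating the calculation at a quarter of path length or a fixed distance would show how sensitive the number is.

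We can therefore read the weights as trial proportions and report that blur increased upward starts by 30 percentage points, from 30% to 60%, which is a doubling. We should define these as near-vertical headings at one third of path length and give a 95% confidence interval from the within-participant differences. The dip test supports the presence of more than one mode, while the change in weight supplies the effect size.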